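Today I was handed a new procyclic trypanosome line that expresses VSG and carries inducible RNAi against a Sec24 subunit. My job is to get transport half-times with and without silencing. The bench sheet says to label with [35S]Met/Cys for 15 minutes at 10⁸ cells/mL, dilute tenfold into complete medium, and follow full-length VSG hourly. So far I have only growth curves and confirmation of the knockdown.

Everything gets divided by time zero, so I need labeling to have ended by then. Some lines like this keep incorporating for up to 30 minutes after dilution, which hides early loss and inflates the half-time. Only a few related lines are known to do it, so I will test mine.

I will chase induced and uninduced cells with and without cycloheximide, trying 10–100 µg/mL final and sampling at 0, 5, 10, 20 and 30 minutes. The drug must already be in the nine volumes of warm medium, and the zero sample goes straight onto ice.

Surface VSG is cleaved and shed, so I need immunoprecipitations from both cells and medium. If full-length plus released signal rises without drug, both cultures get the lowest dose that holds it steady. I will omit the drug only if that sum is already flat.

Then I will run three biological replicates for four hours, fit F(t) = exp(−kt), and report ln(2)/k with confidence intervals. Comparing late slopes with and without cycloheximide will help reveal any drug effect on trafficking.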